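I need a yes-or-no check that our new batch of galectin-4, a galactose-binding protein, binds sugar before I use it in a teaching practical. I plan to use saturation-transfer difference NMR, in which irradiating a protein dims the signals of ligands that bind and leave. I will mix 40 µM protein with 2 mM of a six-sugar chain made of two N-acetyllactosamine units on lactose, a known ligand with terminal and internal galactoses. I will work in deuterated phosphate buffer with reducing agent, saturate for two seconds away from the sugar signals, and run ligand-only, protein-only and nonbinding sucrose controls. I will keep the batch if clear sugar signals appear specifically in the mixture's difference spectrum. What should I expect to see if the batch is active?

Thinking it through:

Will this sugar leave the protein quickly enough to carry saturation into solution? Galectins generally bind such chains with dissociation constants of tens to hundreds of micromolar. Taking 100 µM and an association rate of a million per molar per second gives about a hundred departures per second. Each site can then handle many ligands in two seconds, and 2 mM sugar keeps it mostly occupied. At about 36 kDa, galectin-4 also tumbles slowly enough to spread saturation usefully.

Could the chain's several galactoses cross-link the protein? Galectin-4 has two binding domains, so a network is conceivable. But there are 80 µM sites against 2 mM ligand, a twenty-fivefold excess, so each site will tend to take its own chain. A sugar this short also offers little room for two domains at once. Precipitation seems unlikely, and binding at either terminal or internal positions would answer the question equally well.

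Might the sugar give a difference signal without binding? Its acetyl methyls lie near 2 ppm, closer to the usual irradiation frequencies than its ring protons, so direct saturation is the obvious route. The ligand-only sample would expose that, while the protein-only sample reveals background and sucrose checks for nonspecific contact.

Does the buffer interfere? Deuterium exchange erases hydroxyl signals, but the readout uses carbon-bound protons. The reducing agent protects cysteines, and any peaks of its own should cancel on subtraction because it has no appreciable affinity for the protein.

If the batch is active, I expect clear sugar peaks in the mixture's difference spectrum, probably at a few percent or less of their reference intensity. They should fall mainly between 3.5 and 4.2 ppm, with galactose H4, H5 and H6 among the likely contributors, and possibly an acetyl signal near 2 ppm. The controls should show no matching sugar response. I am confident this is a suitable yes-or-no check, so run it as described and keep the batch if those signals appear.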